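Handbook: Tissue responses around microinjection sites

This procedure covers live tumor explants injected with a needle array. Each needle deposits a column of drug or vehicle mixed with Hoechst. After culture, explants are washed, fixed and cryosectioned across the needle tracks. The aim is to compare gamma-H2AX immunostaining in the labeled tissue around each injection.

1. Thaw slides in a sealed, desiccated container and air-dry them in darkness. This keeps condensation off the tissue.
2. Scan the Hoechst spots and section outline dry and uncovered. This step matters most, because buffer or mountant can carry residual dye to all nuclei despite earlier fixation. Spots imaged after staining may be enlarged or lost, with or without DAPI.
3. Verify that the spots match the needle layout before wetting, since you may not get another chance. For a slide already wetted, scan its dry neighbor.
4. Immunostain and scan again. Counterstaining is fine because the injection map is saved.
5. Overlay the scans using needle holes and edges. Aligning on gamma-H2AX would bias the answer.
6. Center equal regions on the dry spots, making them much wider than the overlay error. Compare positive area per tissue area between drug and vehicle sites, because intervening tissue may be exposed too.

Support for this redistribution is qualitative and comes from tumor slices. Test a spare explant section by scanning before and after adding buffer.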